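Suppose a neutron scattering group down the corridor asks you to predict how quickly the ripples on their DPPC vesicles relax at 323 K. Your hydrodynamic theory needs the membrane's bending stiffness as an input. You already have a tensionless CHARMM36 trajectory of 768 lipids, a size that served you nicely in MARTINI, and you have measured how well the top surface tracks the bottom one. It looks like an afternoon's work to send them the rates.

Every rate you send will inherit the error in that stiffness, so ask which ripples your box contains. The two leaflets share long waves, but they go their separate ways beyond a wavevector we call qd. For MARTINI DPPC, that happens around 1.1 inverse nanometers. For CHARMM36, it happens at 0.82, a quarter lower, and you need almost twice the lipids to compensate.

Your box is about 15.6 nanometers wide. Call that L, and multiply 2π/L by one, root two, two and root five. You get roughly 0.40, 0.57, 0.81 and 0.90. We keep only values under 0.9qd. MARTINI lets you keep all four, while CHARMM36 leaves you two, and no amount of patience creates a third.

So build about 1,800 lipids. Those longer waves are sluggish, so go well past several hundred nanoseconds if you want to approach five percent. Fourier transform both phosphorus surfaces, multiply one amplitude by the other's conjugate, and average the real part to get C. Then fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. Let the data choose all three: bending modulus κ, tilt modulus κθ and qd. Once four or more magnitudes remain under your updated cutoff, you can calculate those rates.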